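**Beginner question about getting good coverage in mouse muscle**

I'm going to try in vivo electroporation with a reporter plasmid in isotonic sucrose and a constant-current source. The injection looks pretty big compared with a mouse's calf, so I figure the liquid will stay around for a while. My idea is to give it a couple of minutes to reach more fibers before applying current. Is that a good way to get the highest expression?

**Best answer:** No. In mouse calf muscle under those conditions, you give up around half your expression by waiting even one minute. A big injection doesn't buy you time, either. The sucrose lowers local conductance, but that starts wearing off right away, so your fixed current produces a steadily weaker field. That is probably what costs you the signal. Drop the spreading step. Have the source wired up and programmed before you insert the needle, keep the trigger within reach, and press it as soon as you've injected.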